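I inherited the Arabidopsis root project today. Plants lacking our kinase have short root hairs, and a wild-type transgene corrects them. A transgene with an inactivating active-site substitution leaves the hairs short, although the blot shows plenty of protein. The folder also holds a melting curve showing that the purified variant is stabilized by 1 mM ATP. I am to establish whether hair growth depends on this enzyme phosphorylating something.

I cannot yet separate lost catalysis from altered conformation. In PKCα, nucleotide stabilizes both D463N and D463H, yet the first binds ATP over 1,000-fold more weakly than wild type, and only the second behaves much like wild type. My melting curve therefore settles little.

I will make another inactive substitution, titrate ATP against all three proteins, and compare complementation at matched expression, including empty vector. Long hairs with either mutant would mean growth can proceed without catalysis. Reports are mixed and plants may differ, so I must test whether the choice of substitution matters here.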